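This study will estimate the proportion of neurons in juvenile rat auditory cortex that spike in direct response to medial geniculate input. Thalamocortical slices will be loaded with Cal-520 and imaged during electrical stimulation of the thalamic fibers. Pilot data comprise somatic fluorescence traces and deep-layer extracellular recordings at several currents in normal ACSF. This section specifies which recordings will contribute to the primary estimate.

Recurrent bursts (UP states) often have a lower current threshold than short-latency spikes, so weak, burst-free stimulation undercounts direct targets. We will therefore analyze maps acquired in high-divalent ACSF (4 mM CaCl₂, 4.2 mM MgCl₂, without phosphate or sulfate). A slice will qualify only if its test current reliably evokes UP states in normal ACSF, evokes none in high divalents, and produces matching early field potentials in both. Because the ordering comes from sparse mouse data, an intensity series will test it in rats. Raised spike thresholds may lower our estimate.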